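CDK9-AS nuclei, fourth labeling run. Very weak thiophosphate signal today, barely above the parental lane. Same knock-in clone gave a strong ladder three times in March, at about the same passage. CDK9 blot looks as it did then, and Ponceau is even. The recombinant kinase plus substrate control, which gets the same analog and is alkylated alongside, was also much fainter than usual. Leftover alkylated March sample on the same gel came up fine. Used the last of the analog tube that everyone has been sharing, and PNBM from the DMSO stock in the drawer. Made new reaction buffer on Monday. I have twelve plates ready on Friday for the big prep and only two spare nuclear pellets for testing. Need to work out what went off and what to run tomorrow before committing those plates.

My best bet is the shared analog, degraded by repeated thawing, with the drawer PNBM a close second. The recombinant control also dropped, which points away from the nuclei, and the March sample clears transfer and detection. Monday's buffer comes third, assuming the control used it too.

Tomorrow I'll use recombinant kinase and substrate for an all-fresh reaction, one swapping in the old PNBM, and one swapping in Monday's buffer. If all three are strong, the finished analog is the culprit by elimination. A fourth with ordinary ATPγS and fresh reagents checks the enzyme and alkylation. If there's no unopened analog, I'll order today and run the swaps with ATPγS.

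PNBM gets made from powder at 50 mM in dry DMSO and used at 2.5 mM for an hour or two. When remaking buffer, I need to check pH, magnesium and DTT, since excess thiol consumes PNBM.

Once the control recovers, I'll label one spare pellet beside parental material and the March sample, keeping the second for a retry. Friday goes ahead only if the ladder is back, using those same reagents, with the analog in single-use aliquots at −80 °C. Otherwise I'll split the plates or freeze nuclei and wait.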